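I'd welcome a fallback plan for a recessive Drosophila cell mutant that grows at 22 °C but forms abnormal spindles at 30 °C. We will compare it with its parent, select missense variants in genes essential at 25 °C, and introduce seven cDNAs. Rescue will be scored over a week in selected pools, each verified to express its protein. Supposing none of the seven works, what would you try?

Most people would blame delivery first, but your verified pools take care of that.

I'd look at what was turned away before any experiment. When candidates must resemble the standard example, true ones of another sort are lost together, and the remainder give no hint of it. People tracking rotary motors meet this when they keep only beads moving in obvious circles: many real rotors are dropped, yet the kinetics still fit nicely.

Your obvious circle is a fragile version of a constantly required protein. The other sort would be a protein that becomes necessary only at 30 °C. You would remove its truncations for not being missense, and its missense alleles for not being essential. Seven failures could then persuade you that the line can't be complemented.

In mammalian cells, complete loss of a gene dispensable at 37 °C can cause temperature sensitivity. The evidence is narrow, and whether your fly line works that way needs testing.

So rebuild the panel from homozygous or hemizygous changes absent from the parent, keeping stops, frameshifts and canonical splice variants anywhere in a gene. Let involvement in spindle assembly and adjacent processes set the order, even for genes dispensable at 25 °C. Look for rescue by wild-type but not mutant cDNA. Finally, make a parental knockout at 22 °C and compare it at 22, 25 and 30 °C. A heat-sensitive knockout rescued by re-expression would settle it.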